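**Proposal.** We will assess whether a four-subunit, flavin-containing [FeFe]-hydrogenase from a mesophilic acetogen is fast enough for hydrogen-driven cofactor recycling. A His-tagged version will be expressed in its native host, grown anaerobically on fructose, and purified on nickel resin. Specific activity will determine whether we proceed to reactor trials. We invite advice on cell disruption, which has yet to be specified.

**Review.** The customary objection is faulty assembly of the active site, but the native host supplies the enzyme's own maturases.

My concern is that the decision rests on an intricate complex after its removal from the cell. An affinity tag goes on binding when catalysis has failed, so extraction damage can be mistaken for a poor catalyst. Here it could cancel the reactor trials.

A thermophilic counterpart expressed in E. coli remains purifiable after B-PER treatment while losing nearly all its activity. The mechanism is unresolved, and the evidence doesn't extend to this enzyme or host, but their similar architecture warrants caution.

Please specify cold, pulsed sonication with 1 mM DTT and 2 mM FMN as the default. Nitrogen-saturated buffers and argon flushing suffice for the counterpart, so fear of aeration shouldn't push you towards detergent. Should scale-up require chemical lysis, test both methods on halves of one pellet with identical additives, and accept detergent only if specific activities agree. As this enzyme is new, also verify the resin's tolerance of dithionite, and compare preparations made with and without it, freshly added.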